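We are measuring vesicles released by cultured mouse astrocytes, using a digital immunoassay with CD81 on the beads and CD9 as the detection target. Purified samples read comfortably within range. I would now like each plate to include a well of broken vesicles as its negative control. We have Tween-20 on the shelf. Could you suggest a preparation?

Tween-20 may push that well higher, probably because it creates extra fragments displaying both markers. Instead, sonicate a cooled aliquot for about 20 minutes with no detergent added, aiming for pieces that rarely contain both proteins.

Initially, compare 0, 5, 10, 20 and 30 minutes at equal input. Compute (treated − blank)/(untreated − blank) using average enzymes per bead, and keep the shortest time that plateaus near zero. This rests on limited plasma vesicle evidence, so verify it with your astrocyte material, ideally confirming that each antigen remains detectable on its own.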